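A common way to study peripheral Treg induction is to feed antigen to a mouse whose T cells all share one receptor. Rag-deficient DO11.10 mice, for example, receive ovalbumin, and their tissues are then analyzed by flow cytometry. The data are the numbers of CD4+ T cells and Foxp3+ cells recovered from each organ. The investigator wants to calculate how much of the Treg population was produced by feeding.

Start with the ways a Treg can come to be in the sample. Allowing for death and migration,

Tregs after feeding = existing Tregs + new conversions + net expansion + net arrivals.

Reading the final count as induction requires, at least, that the first term be zero. Rag deficiency excludes endogenous receptors, and the thymus lacks a selecting agonist, so thymic production is essentially nil. Neither fact prevents conversion elsewhere. One receptor may also recognize food or microbial antigens, and the gut supplies TGF-β and retinoic acid.

This probably explains why ovalbumin-naive mice can exceed the wild-type lamina propria frequency of roughly 10–30% while their spleens remain nearly negative. The design follows from there.

1. The existing population depends on location, so measure untreated animals in every tissue of interest.
2. It also depends on food, so compare chow with purified casein diet, preferably from before weaning. Purified diet leaves a smaller background. Within each tissue and base diet, calculate: feeding effect = mean in fed mice − mean in unfed mice.
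3. Frequency equals Tregs divided by CD4+ cells, and either can change. Calculate the effect for absolute counts too.
4. Helios, Neuropilin-1 and Treg-specific demethylation cannot assign origin, because background cells can resemble thymic Tregs on each. Inspect the thymus, treating CD101 as support only. Transgenic receptor expression, a negative thymus and diet dependence together argue against an artifact.
5. Subtraction removes the first term but leaves conversion mixed with expansion. Make the starting population zero through verified depletion with a Foxp3-driven diphtheria toxin receptor, or follow sorted naive Foxp3-negative cells in congenically marked hosts.
6. No term measures function, so test tolerance by antigen challenge.

Support for this background is limited to one receptor, its antigen is unidentified, and results differ between laboratories. Step 1 tells you whether your colony has it.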